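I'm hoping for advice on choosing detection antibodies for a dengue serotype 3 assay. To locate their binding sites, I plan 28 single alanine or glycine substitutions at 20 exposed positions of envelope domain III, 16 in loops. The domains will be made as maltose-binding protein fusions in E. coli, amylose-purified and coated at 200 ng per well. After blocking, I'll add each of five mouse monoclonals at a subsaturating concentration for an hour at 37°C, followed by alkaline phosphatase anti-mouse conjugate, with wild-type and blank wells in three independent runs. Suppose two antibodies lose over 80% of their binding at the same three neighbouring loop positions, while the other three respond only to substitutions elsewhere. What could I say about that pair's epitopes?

The natural interpretation is that the two antibodies recognise overlapping epitopes centred on that loop, with those three residues contributing strongly to binding.

The alternative is that these substitutions misfold the domain, which would destroy binding even at distant sites. However, single changes in exposed loops rarely unfold a whole domain, and your panel provides an internal check. The other three antibodies bind those same mutants normally, whereas global misfolding should also affect any that depend on conformation, and poor coating would affect all five. Three neighbouring positions selectively affecting the same pair point to a local effect.

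You can therefore say that the pair have overlapping epitopes that share three critical residues, which either contact the antibodies or shape the loop they bind. Their full footprints need not be identical. They will very probably compete, so for a sandwich assay, use one of them with an antibody from the other three that maps well away from this loop.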